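A plant breeder would naturally assume that the least stunted plants carry the least fungus. Yet in Arabidopsis infected with Verticillium, they can carry the most. Development speed probably links the two, since fast families tend to keep their height while being more heavily colonised.

I also read about land cover scores made by merging several maps. A low forest score can mean few trees or merely disagreement among the maps, so species in badly mapped places seem to shun forest. Both readings track something their users never meant to measure.

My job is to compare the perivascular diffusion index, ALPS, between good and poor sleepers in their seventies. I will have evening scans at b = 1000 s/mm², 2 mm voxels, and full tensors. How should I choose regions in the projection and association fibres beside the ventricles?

I too would be reading one property from a number with several influences, which favours whoever has most of the wrong one. My equivalent of development speed or map agreement is left–right crossing fibres. If good sleepers have more, I would mistake their anatomy for better clearance.

Crossings inflate ALPS even where colour fractional anisotropy (FA) maps show pure blue or green and FA is normal. Like an ecologist mapping uncertainty, I need to display the nuisance. I will black out voxels whose middle-to-smallest eigenvalue ratio exceeds 1.8, check that cutoff against known crossings in pilot scans, and place 2 × 2 voxel regions, blinded, in what remains of each band.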